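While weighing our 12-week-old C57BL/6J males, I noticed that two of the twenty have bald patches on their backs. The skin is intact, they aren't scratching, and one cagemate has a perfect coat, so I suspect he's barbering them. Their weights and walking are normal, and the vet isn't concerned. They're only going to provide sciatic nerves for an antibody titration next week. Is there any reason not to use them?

No, go ahead and use them. Bald patches with intact skin, no scratching and one untouched cagemate are typical of barbering, which is common in C57BL/6J mice. It affects the hair and shouldn't change how your antibody stains sciatic nerve.

Note it on the cage card and glance at the skin before collection, asking the vet to look again only if sores or scratching appear. With just a week to go, I'd leave the group together, since mixing adult males with new cagemates invites fighting.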